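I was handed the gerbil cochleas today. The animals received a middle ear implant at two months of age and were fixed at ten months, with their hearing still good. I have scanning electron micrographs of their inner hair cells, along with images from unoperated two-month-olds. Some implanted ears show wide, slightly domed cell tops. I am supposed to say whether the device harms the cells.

I need ten-month-old gerbils without implants, ideally sham-operated and from the same stock, before I call any dome a lesion. At present, age and implantation change together. In normal FVB/NJ mice, inner hair cell cuticular plates can broaden and gain a small knob by around four months while hearing stays good. That comes from one mouse colony, and I can't assume gerbils do it. I also can't assume that their adult surfaces stay fixed. The controls will tell me.

I'll match cochlear position and tilt, log area and knobs separately, and set my cutoffs from the older controls. If they have the same domes, doming alone is no evidence against the device.

Since an outline can't show whether the plate beneath is intact, I'll reserve tissue from both groups for radial transmission sections. Continuous, evenly dense material would reassure me. Broken or displaced plates found only in implanted ears would point to harm. I'll report the affected fractions of plates and bundles separately, alongside the hearing data.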